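A worm biologist naturally assumes that the first pellet from a homogenate is rubbish. Without detergent, though, it contains membranes and the proteins bound to them. A protein that merely shifts into that pellet in a mutant looks depleted when only the liquid is analysed.

Likewise, someone checking a map of past animal ranges may discard species-poor fossil sites as unreliable. If these cluster where absence was correctly predicted, the map loses credit it deserved. The mechanisms are unrelated, but both kinds of tidying throw away evidence.

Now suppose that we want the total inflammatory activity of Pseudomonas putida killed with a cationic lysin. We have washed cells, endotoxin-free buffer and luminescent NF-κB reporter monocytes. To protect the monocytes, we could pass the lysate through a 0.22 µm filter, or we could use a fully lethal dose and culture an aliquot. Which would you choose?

Notice that one option subtracts material, and subtraction biases a total if the target goes too. The residue on the membrane is our worm pellet, our rejected fossil sites. Ignore it, and we may rate this lysate as milder than it is.

In the related P. aeruginosa, filtration can wipe out the NF-κB signal after lysin killing, perhaps by catching lysin-bound aggregates. We can only suspect that here, but choose the second way. Plate 100 µL with the lysin neutralized, demand no colonies after at least overnight growth, and assay the resuspended, unfiltered lysate with antibiotics present. Run a matched filtrate beside it, purely to measure the loss.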